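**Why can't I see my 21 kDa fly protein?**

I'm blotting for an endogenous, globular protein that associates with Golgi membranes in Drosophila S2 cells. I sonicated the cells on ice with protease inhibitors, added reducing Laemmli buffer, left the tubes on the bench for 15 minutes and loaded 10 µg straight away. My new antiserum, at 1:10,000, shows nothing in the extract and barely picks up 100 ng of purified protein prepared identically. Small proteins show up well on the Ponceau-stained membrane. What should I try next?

The usual first move is to titrate the antibody, and that is the right move here.

With a missing membrane-associated protein, it is worth checking whether the samples were boiled, since heating in SDS can sometimes erase the band even for a small, globular target. Yours went from ice to bench to gel, so heat loss cannot explain the blank. Meanwhile, 100 ng of pure antigen should be easy to see, and your transfer looks fine. That points to weak detection.

Try the serum at 1:500, 1:2,000 and 1:5,000 on replicate strips, overnight at 4 °C. Confirm that the secondary matches the host species and that the substrate is fresh. Raise the load to about 30 µg, and include knockout or RNAi-treated cells to establish which band is yours.

Then spike a dilution series of purified protein into extract to measure your detection limit. If sensitivity remains poor, try another antibody. If it becomes good and the native band is still missing, examine a membrane fraction, and report any remaining blank as "not detected."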